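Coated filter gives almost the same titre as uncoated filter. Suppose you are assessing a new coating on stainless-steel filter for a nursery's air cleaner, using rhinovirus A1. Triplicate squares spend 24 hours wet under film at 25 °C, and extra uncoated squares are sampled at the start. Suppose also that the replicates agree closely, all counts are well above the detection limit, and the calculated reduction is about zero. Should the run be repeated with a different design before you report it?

A score near zero needs further explanation when the uncoated material removes most of the virus itself. That happens with human coronavirus OC43, which loses about 4.5 log in a wet day on bare stainless-steel filter. There, plastic incubated for the same period is needed to distinguish the steel's effect from natural decay.

Your virus is rhinovirus, which loses only about 1 log on this kind of filter, decay included. The reference retains ample virus, so a strongly active coating would have room to show itself.

Finish the analysis in the normal way. Convert each count to infectious units per cm², take log₁₀, and average each set of three. Compare the starting and 24-hour uncoated values as your routine check on the run. Then subtract the coated mean from the 24-hour uncoated mean, and give the difference with its uncertainty.

With close replicates and countable virus throughout, there is no fault to fix. Keep the design, and report that the coating gives no measurable benefit against rhinovirus A1 in 24 hours of wet contact.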